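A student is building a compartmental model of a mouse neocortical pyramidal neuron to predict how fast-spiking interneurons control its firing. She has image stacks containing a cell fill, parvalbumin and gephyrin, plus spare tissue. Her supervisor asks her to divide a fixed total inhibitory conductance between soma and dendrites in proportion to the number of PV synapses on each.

**1. The usual approach counts PV boutons paired with gephyrin. How would that distort the model?**

It would assign too little conductance to the soma. Around a fifth to a third of PV synapses there show no gephyrin, against about a tenth on dendrites. With missed fractions s and d, the soma/dendrite ratio is multiplied by (1 − s)/(1 − d), leaving it roughly 10–25% low.

**2. Which counts should she enter instead?**

She should stain the spare tissue and count PV boutons that contain synapsin and appose GABA-A receptor α1 on a filled cell. For each compartment, she subtracts chance pairings, estimated by shifting the receptor channel, and divides by that compartment's detection rate. Those rates must come from independently identified synapses, preferably in electron micrographs.

**3. What remains uncertain?**

Evidence for the gephyrin fractions is limited, and α1 coverage is unmeasured, so she needs her own calibration. The function of gephyrin-negative synapses is also untested. She should vary their assumed strength and see whether the predicted firing changes.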